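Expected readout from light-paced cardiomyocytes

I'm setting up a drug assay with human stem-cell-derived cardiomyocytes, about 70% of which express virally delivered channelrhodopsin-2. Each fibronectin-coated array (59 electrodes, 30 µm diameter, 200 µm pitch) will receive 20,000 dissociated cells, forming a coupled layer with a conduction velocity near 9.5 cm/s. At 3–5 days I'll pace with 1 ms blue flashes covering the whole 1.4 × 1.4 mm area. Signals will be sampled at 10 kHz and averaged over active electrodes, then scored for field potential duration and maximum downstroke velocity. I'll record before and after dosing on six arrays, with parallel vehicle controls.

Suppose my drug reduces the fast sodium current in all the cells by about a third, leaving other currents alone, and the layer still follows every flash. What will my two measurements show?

Maximum downstroke velocity should fall clearly relative to baseline and vehicle, while field potential duration should stay about the same.

The fast negative deflection reflects the action potential upstroke, which is driven by sodium current. Losing a third of that current makes the deflection smaller and less steep. Expect a drop of roughly tens of percent, though not necessarily exactly a third, because extracellular slope is not strictly proportional to sodium conductance. Field potential duration depends mainly on the calcium and potassium currents that set the plateau and repolarisation. Those are untouched, and pacing holds the rate constant.

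The 30% of cells without channelrhodopsin must be excited by their neighbours, which raises the question of whether late firing could blur the averaged downstroke. That would require sizeable unresponsive patches. In a layer made from dissociated cells with 70% expression, nearly every non-expressing cell lies within a cell or two of an expressing one. At 9.5 cm/s, excitation covers 95 µm per millisecond, so crossing 20–50 µm takes roughly 0.2–0.5 ms, and the coupled cells are already being depolarised together during the flash. Each electrode also picks up several cells. The slight smoothing is present both before and after dosing, and modestly slower conduction would add only around a tenth of a millisecond or less. Whole-field illumination thus gives nearly synchronous activation, and you can average across electrodes as planned.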